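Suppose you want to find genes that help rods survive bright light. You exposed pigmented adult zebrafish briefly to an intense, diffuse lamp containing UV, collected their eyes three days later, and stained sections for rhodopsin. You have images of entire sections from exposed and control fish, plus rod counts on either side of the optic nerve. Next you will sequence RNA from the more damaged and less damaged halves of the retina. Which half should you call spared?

Those counts arise from a narrow horizontal band of injury. Because the nerve exits ventrally, that band can lie above the nerve yet mostly in the ventral half, so your sequencing labels could come out backward. Before dissecting anything, trace each section from margin to margin and mark half its length. Find where rhodopsin is reduced by at least 50% against matching control positions, and measure how far that stretch runs each way from your mark. The half with the shorter stretch is more spared in extent. Cut at that same mark, and map cone subtypes separately.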